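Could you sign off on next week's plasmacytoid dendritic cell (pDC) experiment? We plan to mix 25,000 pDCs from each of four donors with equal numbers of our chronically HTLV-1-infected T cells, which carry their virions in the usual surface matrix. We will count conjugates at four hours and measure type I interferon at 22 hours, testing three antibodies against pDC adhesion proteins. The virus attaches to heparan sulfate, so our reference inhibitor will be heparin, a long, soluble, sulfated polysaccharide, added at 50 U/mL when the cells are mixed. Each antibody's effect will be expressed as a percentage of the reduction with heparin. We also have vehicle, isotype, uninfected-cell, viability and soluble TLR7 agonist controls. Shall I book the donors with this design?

Every antibody result will be divided by the reduction with heparin, so I'm looking first at whether there will be a reduction. You know the virus binds heparan sulfate, but you haven't shown that heparin separates these two cell types.

The usual logic is that soluble chains coat a virion and keep it off the cell. Here, though, the virions are clustered in a matrix on the infected cell, and heparin is long enough to bind several proteins at once. A chain caught on that matrix could have spare length to engage heparin-binding proteins on a pDC. Since you add it at mixing and leave it in, it could bridge the cells. pDC sensing of infected cells is known to depend heavily on contact, so conjugates and interferon might both rise.

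Against that, 50 U/mL is a few hundred micrograms per millilitre, which might saturate both surfaces and favour competition. There is also limited experimental evidence that heparin washes can strip this viral matrix. But you aren't washing, so any released clusters would remain with the pDCs and could still stimulate them. And if adhesion proteins hold the conjugates together, as your antibodies presuppose, even successful competition might barely change the count. I can't call the direction confidently, but no reduction or an increase seems about as plausible as useful inhibition.

Would your controls rescue that? Viability and the TLR7 agonist cover toxicity and general pDC suppression, while isotypes cover nonspecific antibody effects, so I'm content on those points. None of them supplies a denominator if heparin's effect is near zero or reversed. A good blocking antibody would then score as an enormous or negative percentage, and with four donors, one such value could dominate.

Fortunately, the antibody question doesn't need heparin to work. Book the donors, but change the analysis beforehand so that each antibody is expressed relative to its isotype control within each donor, for both readouts. Keep heparin as an exploratory arm against vehicle, with its direction left open.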